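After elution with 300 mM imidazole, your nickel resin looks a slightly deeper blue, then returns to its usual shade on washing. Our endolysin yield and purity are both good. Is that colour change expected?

Yes, that is expected. Imidazole coordinates to the immobilised nickel, displacing water and your His-tagged protein, which deepens the blue. Washing removes the imidazole and restores the usual shade. With good yield and purity, you can keep using the resin as you are.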